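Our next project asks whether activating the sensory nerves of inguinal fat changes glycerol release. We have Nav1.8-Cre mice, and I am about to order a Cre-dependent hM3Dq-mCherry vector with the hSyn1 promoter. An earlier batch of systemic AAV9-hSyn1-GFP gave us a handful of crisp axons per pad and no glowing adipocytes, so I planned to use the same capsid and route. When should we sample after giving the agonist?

Change the order before planning time points. In this depot, systemic AAV9-hSyn1 can miss CGRP-positive and tyrosine hydroxylase (TH)-positive axons despite their synapsin, and anti-GFP staining does not reveal them. Unchanged glycerol could therefore simply mean absent receptor.

Use Cre-dependent EF1α instead. It reaches both classes with less background than CAG, while Cre supplies specificity. Evidence is limited and labs disagree, so first co-stain pilot pads for mCherry, CGRP and TH at four weeks. Confirm sensory coverage, and check adipocytes and Cre-negative mice for leak before running a time course.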